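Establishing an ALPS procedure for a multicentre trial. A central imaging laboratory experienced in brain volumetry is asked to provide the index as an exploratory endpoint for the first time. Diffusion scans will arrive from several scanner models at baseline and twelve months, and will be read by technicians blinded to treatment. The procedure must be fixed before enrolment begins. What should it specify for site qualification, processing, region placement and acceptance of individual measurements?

I would specify one central, version-locked pipeline, with each participant kept on the same scanner and protocol, and analyse within-person change.

Qualify each scanner with a diffusion phantom and a repositioned volunteer scan and rescan, aiming for ALPS agreement within about 5%. Require 3T, 2 mm isotropic voxels, b = 1000 s/mm², at least 30 directions, reversed phase-encoding b0 images and standardised head position and AC-PC angulation. Fix TE per scanner, repeat phantoms quarterly and requalify after upgrades.

Process raw data with denoising and correction for Gibbs ringing, distortion, eddy currents, motion and slice dropout. Register both visits to a participant midpoint template aligned to standard space. Unlike volumetric images, tensors must also be reoriented.

Place 5 mm spheres bilaterally in projection and association fibres at the level of the lateral ventricle body, once for both visits. Template placement is most reproducible, but allow logged manual adjustment for enlarged ventricles, blinded to visit order. Prespecify the bilateral mean of (projection Dxx + association Dxx)/(projection Dyy + association Dzz), retaining the components.

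Left-right crossing fibres inflate ALPS even where colour and FA look normal. Add a second placement on colour FA blacked out where the middle-to-smallest eigenvalue ratio (λ2/λ3) exceeds 1.8, avoiding those voxels. This cutoff is empirical, so check on each scanner model that it darkens known crossings and spares coherent tracts. Report both indices, since masking may also remove perivascular signal.

Reject measurements for wrong fibre orientation, CSF or lesion overlap, residual artefact or more than about 10% outlier slices, never for the value alone. If one hemisphere fails, use the other at both visits. Review scans within a week to permit rescanning, double-read 10% with a target ICC above 0.85, and pilot these thresholds before locking them.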